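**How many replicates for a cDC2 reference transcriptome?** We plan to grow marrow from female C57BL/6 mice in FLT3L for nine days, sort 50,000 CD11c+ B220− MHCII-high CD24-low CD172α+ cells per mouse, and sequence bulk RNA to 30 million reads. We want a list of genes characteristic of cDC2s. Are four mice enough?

**Best answer:** Before counting mice, notice that a surface profile alone decides whose RNA you collect. Such profiles are exclusive only among the cells someone has examined, and other developmental stages may share them. In early chick retina, the ganglion cell marker neurofilament-M also appears briefly in precursors of other neurons, inflating the count.

Your culture is still developing too, and it is known to put DC-lineage precursors inside that gate. They would add macrophage-like transcripts to your list, and more mice would only make the wrong genes more significant.

These CD115+ CX3CR1+ cells, which capture antigen avidly but prime T cells poorly, can be half the gate. Add CD115, CX3CR1 and CD83, staining cold because CD115 is labile. Set boundaries with fluorescence-minus-one controls, sort CD115− CX3CR1− cells, and split them into CD83+ mature and CD83− immature cDC2s. Pilot that sort, then choose your number of mice from the yield and variability of those fractions.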